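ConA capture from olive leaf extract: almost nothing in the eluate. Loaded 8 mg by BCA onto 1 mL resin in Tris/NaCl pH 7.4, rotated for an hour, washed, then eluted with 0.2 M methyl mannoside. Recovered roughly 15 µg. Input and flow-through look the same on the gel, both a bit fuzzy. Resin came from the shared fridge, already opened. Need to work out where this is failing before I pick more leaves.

My first suspect is the ConA itself, either aged resin or loss of its bound metals, since your buffer lists no calcium or manganese. A close second is the extract. Olive leaves are rich in oleuropein and other phenolics, which inflate BCA readings and crosslink proteins, so your 8 mg may have been far less, and the fuzzy bands fit that. Third is incomplete elution. Matching input and flow-through lanes tell you little, because Rubisco and most other abundant leaf proteins don't bind anyway.

You can separate these in a day without new leaves. Equilibrate two 50 µL portions of unused resin in 20 mM Tris, pH 7.4, with 0.5 M NaCl and 1 mM each of CaCl2 and MnCl2. Give one 100 µg of ovalbumin or RNase B in buffer, and the other the same protein spiked into your extract. Run the flow-throughs and eluates on a gel. If neither binds, replace the resin. If only the clean standard binds, the extract is interfering. If both bind, retry your saved flow-through with metals present, and check your inhibitor cocktail for EDTA.

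On the same gel, run some of your used beads boiled in sample buffer beside unused ones. ConA gives a band near 26 kDa plus fragments, but additional bands mean protein stayed bound. In that case, elute with 0.5 M methyl mannoside in three 30 minute incubations at room temperature. Brown beads suggest phenolic fouling, which sugar won't reverse. Also acetone precipitate some input and repeat the BCA to get a more realistic load.

If the extract is at fault, grind the next leaves in liquid nitrogen with 0.1 g PVPP per gram, extract with 10 mM ascorbate, and desalt promptly into binding buffer to remove competing sugars and glucosides. Bind for two hours to overnight at 4°C. Should that fail and you only need identifications, use phenol extraction, digest, and capture glycopeptides instead.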